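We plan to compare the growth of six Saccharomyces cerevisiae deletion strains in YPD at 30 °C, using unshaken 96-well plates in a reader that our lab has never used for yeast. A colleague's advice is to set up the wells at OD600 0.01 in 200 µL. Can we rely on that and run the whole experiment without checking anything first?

Adopt those numbers, but check them once, because your reader is new to this job.

Replicate agreement depends partly on how many cells each well receives. For N founders, the relative counting error is 1/√N, or about 3% for a thousand. If nothing else mattered, very dilute starts would do. Yet in still YPD, sparse S. cerevisiae grows into separate microcolonies, and matching wells give mismatched OD curves. Denser starts produce a uniform lawn and highly reproducible curves. The inoculum must therefore be chosen by how the wells grow, and log-phase cells at 0.01 in 200 µL are an established choice. Keep the full volume, since smaller fills vary more even at the same OD.

What isn't assured is that the numbers transfer unchanged between instruments. Fill at least four wells each at 0.005, 0.01 and 0.02, read every 30 minutes without shaking, and look at the well bottoms after a day. Then run your six strains at the lowest density that gives both a lawn and overlapping curves.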